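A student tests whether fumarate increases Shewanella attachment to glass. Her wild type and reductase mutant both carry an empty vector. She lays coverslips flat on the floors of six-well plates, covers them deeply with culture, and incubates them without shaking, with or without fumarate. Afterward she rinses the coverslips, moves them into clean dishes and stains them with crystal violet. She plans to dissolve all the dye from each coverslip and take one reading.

When can a single reading conceal a response?

It can when a heavy air–liquid ring, sometimes enlarged by an empty vector, is dissolved together with a responding bottom film. That calls for separate scoring and plasmid-free controls.

Can a ring contribute here?

No. The coverslips lay submerged, and any ring stayed behind in the growth plate.

How should she proceed?

She should extract each coverslip in the same volume, read at 590 nm, subtract a cell-free coverslip blank, and compare treated-to-untreated ratios between strains.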